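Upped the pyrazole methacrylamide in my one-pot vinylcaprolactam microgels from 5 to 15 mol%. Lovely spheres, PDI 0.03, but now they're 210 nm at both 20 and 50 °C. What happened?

Most likely they're nearly pure pyrazole polymer, which forms uniform spheres with no thermal response. The methacrylamide polymerises first, and pyrazoles close to the backbone may make the chains too hydrophobic for vinylcaprolactam to join.

Check dialysed, dried particles against your 5 mol% batch by proton NMR in CDCl3. Pyrazole peaks above 6 ppm with little poly(vinylcaprolactam) signal would confirm it. For a number, weigh the sample and add an internal standard.

If there's plenty of lactam, hydrophobicity and hydrogen bonding may have already collapsed them at 20 °C. Look for swelling by DLS at 5 °C (a shifted transition), then in ethanol, correcting the viscosity, or at pH 2 (physical association).

Next time, try 8 to 10 mol%, fed over 30 to 60 minutes starting about three minutes after initiation, and buffer near neutral to prevent vinylcaprolactam hydrolysis. Recheck composition, as it may still exceed the feed. If you need 15 mol%, use a pyrazole methacrylate with a longer spacer. Halving the crosslinker and adding about 2 mol% charged comonomer helps only once vinylcaprolactam is getting in.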